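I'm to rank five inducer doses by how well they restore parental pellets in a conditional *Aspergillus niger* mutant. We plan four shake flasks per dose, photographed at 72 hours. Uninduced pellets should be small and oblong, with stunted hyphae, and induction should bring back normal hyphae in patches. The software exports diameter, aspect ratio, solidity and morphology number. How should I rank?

Morphology number would be convenient, but it folds several properties into one figure, and they needn't move together. Whenever one ingredient of a summary improves while another goes backwards, a large response can look like none. Kidney lipid in Fabry mice suffers from a milder version: enzyme treatment clears some forms and barely touches others, so the total makes different treatments look alike.

My score is roughly (solidity/aspect ratio)^1.5, where solidity is how completely a pellet fills its convex outline. Stunted hyphae give a smooth edge, whereas scattered healthy ones make it ragged. I could end up dismissing a dose that works.

So the score can stay flat during real rescue, because lost solidity cancels the gain in roundness. I'll plot each measurement against dose, with the parent at matching doses and flasks as replicates. I'll rank on the gaps from the parent in diameter, aspect ratio and the percentage of fungal area in pellets. Where solidity moves away from the parent, I'll examine the edges for healthy outgrowth, damage or bad outlining before calling it deterioration. It enters the ranking only if the images show that it tracks recovery.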